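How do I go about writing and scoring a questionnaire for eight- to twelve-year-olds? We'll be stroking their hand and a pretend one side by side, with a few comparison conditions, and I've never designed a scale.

I'd adapt existing items into about six short questions, read aloud after each condition. Dorothy Cowie and colleagues' rubber hand questions are a good source of child-friendly wording, and Guterstam, Petkova and Ehrsson's (2011) items cover the version with both hands visible.

1. Write two ownership and two touch questions, with one idea each and no negatives. Try "Did the pretend hand feel like your hand?", "Did both hands feel like yours at the same time?", "Did you feel the brush on the pretend hand?" and "Did you feel the brush on both hands?" If their own hand is hidden, drop the both-hands questions.

2. Add two control questions, such as "Did your hand feel like it was disappearing?", to catch children who agree with everything.

3. Use five labelled answers, scored 0 to 4: not at all, a tiny bit, some, a lot, and completely. Circles of increasing size give them something to point at, whereas smiley faces invite ratings of enjoyment.

4. Practise with questions like "Does a kitten feel soft?" and "Does ice feel hot?" Explain that you're asking how things feel, even if they know the hand is pretend, and that "not at all" is a good answer.

5. Stroke for about a minute per condition, with three or four conditions in counterbalanced order, including out-of-time stroking. Use a child-sized hand and a fixed script, ideally read by someone who doesn't know your prediction.

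6. Pilot with five to eight children, mostly the youngest, and have them explain each question back to you. Rewrite any they misunderstand.

7. Average the ownership, touch and control pairs separately, checking that the paired illusion items agree. Choose your main outcome beforehand, such as in-time minus out-of-time ownership, and use a Wilcoxon signed-rank test. An ordinal mixed model on the item ratings is better if you want age effects. If one comparison puts a pretend left hand beside their visible right hand, judge it on ownership alone. Adults can still feel the brush on both hands there even as ownership drops, so a combined score could hide the difference. Children may differ, so look at both scores in your pilot.

Before the first ratings, ask "What did that feel like?" and write down their words, because your questions will colour everything they say afterwards.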